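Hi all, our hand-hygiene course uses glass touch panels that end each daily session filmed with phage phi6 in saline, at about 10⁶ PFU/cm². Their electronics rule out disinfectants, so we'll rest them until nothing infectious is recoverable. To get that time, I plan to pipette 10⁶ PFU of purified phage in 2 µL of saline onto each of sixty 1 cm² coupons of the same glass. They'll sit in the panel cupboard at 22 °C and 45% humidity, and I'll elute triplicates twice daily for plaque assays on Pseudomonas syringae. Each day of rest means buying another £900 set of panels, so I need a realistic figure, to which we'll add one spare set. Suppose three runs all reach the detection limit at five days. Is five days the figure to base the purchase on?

Three agreeing runs would tell us that the coupon result is repeatable, so let's ask whether the coupons represent the panels. We have matched the glass, temperature and humidity, and 10⁶ PFU on 1 cm² appears to match the load. Incomplete elution could make us call the endpoint early, but it would affect sampling from panels too, and our criterion is recoverable phage.

Now let's follow the saline. It delivers the phage, but when the water leaves, the salt becomes the material the phage sits in. A 2 µL drop won't cover the coupon. If we assume a footprint of 4 mm², the phage is locally 25 times as crowded as on the panels. Assuming ordinary 0.9% saline, we also leave 18 µg of salt in that spot, as a compact deposit of crystals and a dried rim. At 45% humidity we are close to where sodium chloride brine crystallises, so a bead and a thin film can differ in how quickly they dry and how much brine they trap.

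That matters for an enveloped phage such as phi6. Concentrated brine can damage it during drying, while crowding and enclosure in a thick deposit can shelter the survivors, and those last survivors set our endpoint. We therefore risk measuring five days of protection that a thin film wouldn't provide, and paying £900 for each unnecessary day. We can't simply shorten the figure, though, because hands may leave protective residue on the panels that purified phage lacks. Repeating the drop experiment would reproduce either bias, and a spare set wouldn't tell us which we had.

So we shouldn't buy on five days yet. We can be confident that the deposits differ, though not of the size or direction of the error. Let's run the time course on coupons filmed and handled just as the panels are during a real session, rest them in the same cupboard, and buy for that clearance time plus your spare set.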